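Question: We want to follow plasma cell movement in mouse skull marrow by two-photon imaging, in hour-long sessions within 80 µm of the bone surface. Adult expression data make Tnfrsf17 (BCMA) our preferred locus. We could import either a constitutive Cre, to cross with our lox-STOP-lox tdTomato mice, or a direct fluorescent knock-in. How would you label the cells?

Best answer: Most people would worry about imaging depth, but 80 µm is comfortably within two-photon range.

I'd look instead at the gap between when the gene was surveyed and when your label can be switched on. Identity genes often turn up in stages or lineages that were left out of the survey, and those cells get counted as the target. In brain, for example, the precursor marker NG2 also labels dividing immune cells, inflating precursor counts after irradiation.

Your omitted population is the embryo. Cre permanently marks all descendants of an expressing cell, so you could track neutrophils and report their speed as plasma cell motility.

Constitutive BCMA-Cre does label the whole animal with a sensitive reporter, probably because the gene fires briefly at the 4- to 8-cell stages. Import the direct knock-in, which shows recent expression, and confirm that its fluorescent cells are CD138+TACI+. Don't let its clean adult pattern vouch for a Cre line, though. For that, examine separate embryonic stages from before implantation until after it, then test a reporter litter.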